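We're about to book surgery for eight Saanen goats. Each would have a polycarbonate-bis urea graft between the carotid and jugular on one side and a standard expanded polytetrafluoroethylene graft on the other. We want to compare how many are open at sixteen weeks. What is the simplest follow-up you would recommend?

Most people would just confirm graft flow, but good flow doesn't show that the goat is safe. Some goats grafted on both sides develop narrowing of both jugulars and brain swelling by about week four and need euthanasia. This varies from lab to lab, so check yours. Scan both veins before surgery and weekly, and look daily for head swelling, dullness, head pressing, staggering, blindness or seizures. If both veins narrow or any sign appears, call your veterinarian immediately. Then try one graft each in the remaining goats and, as the benefit is unconfirmed, keep monitoring them.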